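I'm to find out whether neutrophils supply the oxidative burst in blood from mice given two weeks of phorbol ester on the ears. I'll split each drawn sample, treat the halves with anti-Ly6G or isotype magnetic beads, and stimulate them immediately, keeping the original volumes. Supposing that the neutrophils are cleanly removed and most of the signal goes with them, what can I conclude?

Handling could activate the cells, but both halves get beads and the magnet, so the comparison allows for that.

I am assigning a function by taking a cell away, which misleads if a second cell capable of that function becomes more numerous meanwhile. Mice repeatedly injected with murinized anti-Ly6G can gain monocytes in blood and inflamed skin, for reasons unknown, and monocytes make oxidants too. Such a gain would call for repeating with a regimen shown to leave them unchanged.

Extra monocytes have to come from somewhere, though. My antibody first meets the blood in a tube, with no marrow or spleen to supply cells and no time for division. At fixed volume, the monocytes' share will grow but their number cannot.

I'll run the paired assay as planned, and read a large drop as showing that most of the burst in this blood depends on neutrophils.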